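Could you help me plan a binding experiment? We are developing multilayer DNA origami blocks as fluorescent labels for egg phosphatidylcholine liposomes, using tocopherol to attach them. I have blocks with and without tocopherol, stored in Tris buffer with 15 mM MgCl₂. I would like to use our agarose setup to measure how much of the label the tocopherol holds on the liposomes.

A gel records any attachment to liposomes, and magnesium can attach bare DNA to zwitterionic lipids. Your storage buffer could therefore make tocopherol look better than it is. Supplementing with NaCl may fail once sodium escapes from the wells of a magnesium gel, so take magnesium out of all four places: blocks, liposomes, gel and running buffer.

Give both batches five 400 µL washes on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6. Prepare matching liposomes and incubate 2–5 nM blocks with 0–500 µM lipid for about an hour. Run 1.5% agarose in magnesium-free 0.5× TAE at 65 V for 90 minutes in an ice bath. Divide each free-band intensity by the no-lipid value and subtract from one.

The support is qualitative, comes from largely single-layer origami on DOPC/DOPE, and is inconsistent across labs. Image your exchanged blocks, and require no shift without tocopherol at maximum lipid. If they deteriorate, try more NaCl, then the least magnesium that preserves them, repeating that control each time.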